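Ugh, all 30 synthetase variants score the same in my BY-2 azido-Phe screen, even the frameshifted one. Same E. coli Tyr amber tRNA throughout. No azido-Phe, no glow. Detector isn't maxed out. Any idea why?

My best bet is that the lysate is doing the charging. BY-2 extract can suppress amber codons with this tRNA and azido-Phe without any added synthetase, probably because a plant enzyme loads the tRNA. Needing azido-Phe argues against ordinary readthrough, tyrosine charging or a reporter that has lost its amber codon, but doesn't show that your variants work.

The quickest test is the complete reaction, including azido-Phe, with no variant added. Run it beside the parent, the frameshift, a well without tRNA and a reporter without the amber codon. If it glows like the frameshift, the source is shared. If it stays dark while the frameshift glows, the activity comes with that prep, so retest a fresh clone.

These are the other sources I'd consider:

1. A shared component supplies engineered synthetase. Many suppressor tRNA plasmids also carry its gene, and lysate or master mix made for incorporation may already contain it. Check the recipes and full plasmid maps, then swap in purified tRNA transcript, clean reporter, untouched lysate and fresh azido-Phe one at a time. Glow that survives points to host charging.

2. The parent has carried over into your variant DNA. Leftover PCR template could produce enough enzyme to saturate the reaction, even with the detector in range. Treat with DpnI and gel purify, or use sequenced single clones.

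3. The frameshifted control isn't dead. A late frameshift or a mislabeled tube could leave it active, while limiting tRNA or reporter makes all the active variants look alike. Sequence it, and use an empty vector or a large catalytic deletion instead.

Your flat scores could hide both good and dead variants. Before rescreening, lower azido-Phe or tRNA until the parent reproducibly beats the no-synthetase well. Then titrate the parent over a hundredfold range, plus zero, and choose an amount giving about a third of the maximum gain, so better variants have room to stand out. Rank them by gain over the no-synthetase well.

If no gap opens, check the parent with propargyl-tyrosine, provided it accepts it. Host background may be lower, but repeat the omission controls. Failing that, try another orthogonal pair.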